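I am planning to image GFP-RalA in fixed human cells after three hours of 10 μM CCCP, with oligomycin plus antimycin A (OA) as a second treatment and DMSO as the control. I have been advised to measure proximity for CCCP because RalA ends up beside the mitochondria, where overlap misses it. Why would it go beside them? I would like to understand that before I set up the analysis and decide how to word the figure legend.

The cause is unsettled, but the pattern is established. Overexpressed GFP-RalA mainly forms puncta beside mitochondria in fixed HeLa cells at your dose and time.

Ral recruitment after OA depends on clathrin-mediated endocytosis, so the CCCP puncta may be endocytic carriers. Different drug effects on mitochondrial structure may explain why CCCP gives puncta while OA gives rings. Alternatively, CCCP may crowd mitochondria and Ral vesicles independently around the nucleus, bringing them together without specific recruitment.

The analysis is the same whichever is right. Overlap credits only shared pixels. It detects recruitment after OA and misses the neighbouring RalA after CCCP, although that miss is known from practical experience rather than a quantified comparison.

1. Collect randomly chosen confocal fields for both treatments and DMSO in independent experiments.
2. Examine each treatment and draw line profiles through the RalA and mitochondrial channels. This is the deciding step: coincident peaks get overlap, and offset peaks get proximity.
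3. For proximity, pass each channel through a median filter and a top-hat filter, and threshold it to a binary mask.
4. Average the two masks and move a window over the result, beginning with 64 × 64 pixels.
5. At each position, take the mean of the nonzero pixels and multiply it by the smaller of the RalA-to-mitochondria and mitochondria-to-RalA ratios.
6. Average the nonzero window scores to obtain one value per image.
7. Compare each treatment with DMSO scored in the same way. The control images will therefore need both measurements.

Expect the profiles to send OA to overlap and CCCP to proximity. When the CCCP index exceeds that of DMSO, write in the legend that "GFP-RalA relocalizes near mitochondria", which is true under either explanation.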